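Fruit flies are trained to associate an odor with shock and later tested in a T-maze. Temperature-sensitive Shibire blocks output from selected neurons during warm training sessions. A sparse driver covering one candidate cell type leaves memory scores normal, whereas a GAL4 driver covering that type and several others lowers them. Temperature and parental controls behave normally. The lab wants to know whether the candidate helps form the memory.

Let the candidate supply signal a and its neighbors signal b, with learning requiring a + b ≥ T. If each alone reaches the threshold T, removing a is invisible, so the sparse driver cannot exclude the candidate. Removing both prevents learning, and returning a restores it.

Therefore retain the wider driver and express GAL80 in the candidate through an independent system such as LexA. Confirm with a reporter that only those cells are spared, then retrain. Recovered memory implicates them within a larger circuit. This extends reasoning from worms, and compensation remains a hypothesis.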